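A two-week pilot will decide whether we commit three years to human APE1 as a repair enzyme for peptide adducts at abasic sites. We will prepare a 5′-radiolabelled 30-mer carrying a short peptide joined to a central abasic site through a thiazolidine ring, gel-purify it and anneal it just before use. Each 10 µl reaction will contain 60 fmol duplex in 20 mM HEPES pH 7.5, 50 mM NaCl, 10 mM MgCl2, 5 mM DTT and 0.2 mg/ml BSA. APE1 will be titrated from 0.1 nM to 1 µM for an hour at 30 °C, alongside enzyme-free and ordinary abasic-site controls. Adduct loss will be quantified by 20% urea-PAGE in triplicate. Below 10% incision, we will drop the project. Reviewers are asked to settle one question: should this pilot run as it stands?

We are letting a negative result end the project, so we need to trust a failure as much as a success. Could we simply have too little enzyme? Our 60 fmol in 10 µl is 6 nM duplex, so 1 µM APE1 is about a 170-fold excess. With an hour to act, neither that nor the slightly cool 30 °C is a serious worry.

Could we get a false positive? If the thiazolidine opens and releases the peptide, APE1 will cut the ordinary abasic site left behind. But released peptide would be too dilute to reattach appreciably, so the enzyme-free lane should reveal that loss. Concentrated APE1 can also nibble 3′ ends, which would remove the adduct band without incising at the lesion. Our gel can distinguish these, provided we count the fragment of the expected length, using the cut abasic control as a marker.

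That leaves the buffer. APE1 cuts ordinary abasic sites well in 10 mM magnesium, but its incision beside less conventional lesions is often favoured by much lower magnesium and suppressed at this level. A ring-opened sugar carrying a peptide could behave like those substrates. Would our positive control warn us? It would not, because ordinary sites are cut so quickly that they could be consumed even with the enzyme far from its best. Nor can we count on more enzyme compensating once binding is saturated. Free magnesium in cells is typically around 1 mM or less, so we risk discarding an activity that works under more physiological conditions.

I am confident this gap is worth a few extra gels, although we cannot predict that the adduct will be magnesium-sensitive. We should amend the pilot by running the same titration and controls at 0.5 mM MgCl2 alongside 10 mM, and drop the project only if lesion-specific incision stays below 10% in both.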